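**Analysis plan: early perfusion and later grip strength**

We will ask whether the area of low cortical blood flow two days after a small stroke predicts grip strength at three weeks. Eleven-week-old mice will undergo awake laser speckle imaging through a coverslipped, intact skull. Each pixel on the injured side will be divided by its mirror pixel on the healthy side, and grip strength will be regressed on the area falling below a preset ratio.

**Protecting the predictor.** Each ratio requires two visible pixels. Coverslipping one wet layer of cyanoacrylate or Metabond-like methacrylate leaves permanently obscured patches, and a patch on either side invalidates the pair. Masking cannot recover that area, so prevention takes priority.

Windows will therefore be made with NOA61 optical adhesive, which leaves fewer patches. The surgeon will apply it to clean, dry bone, seat the glass, and clear all bubbles under magnification before they can be cured in. With the eyes shielded, curing will take two to five minutes at 310–330 nm, ending when solid.

**Local verification.** The benefit is inconsistent across laboratories. We will first make about three windows per method, NOA61 and our current one, on fresh surplus cadavers, and score obscured fraction blind at one hour. Only a difference exceeding within-method variation will count. Live windows will be reviewed weekly.

**Analysis.** Obscured pixels will be marked on pre-stroke images and excluded with their partners. We will report each mouse's excluded fraction and calculate the predictor from valid pairs only.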